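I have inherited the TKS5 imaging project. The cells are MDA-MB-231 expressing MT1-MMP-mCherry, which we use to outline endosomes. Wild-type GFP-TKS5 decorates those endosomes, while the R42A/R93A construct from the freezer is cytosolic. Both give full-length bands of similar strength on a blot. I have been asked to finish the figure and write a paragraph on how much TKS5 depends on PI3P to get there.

A quick write-up would call PI3P binding essential, turning a modest contribution into an absolute requirement. That freezer construct removes two separable functions. R42A eliminates detectable phosphoinositide binding, yet leaves MT1-MMP association and most endosomal recruitment. R93A keeps most lipid binding, yet loses both association and recruitment. My expression blot cannot distinguish these defects.

So my first job is to make the two single mutants. I will run them beside wild type and the double mutant on lipid strips and in co-immunoprecipitations with MT1-MMP, as both full-length TKS5 and isolated PX domain. The co-immunoprecipitation matters most, because our endosome marker may itself be the recruiter. If each mutant keeps one activity, gross misfolding is also unlikely.

Next I will segment endosomes in the mCherry channel and measure their GFP intensity relative to cytosol. Sorting cells into punctate and diffuse could hide the small drop I expect from R42A. Cells must be matched for both constructs, since extra MT1-MMP can pull in more TKS5.

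Then I need two checks that leave TKS5 intact. I will film wild type while adding 6 µM SAR405, which inhibits VPS34 and depletes endosomal PI3P within 15 minutes. TKS5 at invadopodia relies on another lipid and should stay put. Separately, I will compare full-length MT1-MMP with a version lacking its cytosolic tail in MT1-MMP knockout cells. In our parental line, the endogenous protein could mask the tail requirement.

If mutants and perturbations agree, I will write that both inputs contribute, with MT1-MMP association dominant under these conditions. Lipids could matter more without overexpression, strips can miss residual bilayer binding, and the association may be indirect.

For today, the paragraph can say only that recruitment requires an intact PX domain and that the lipid contribution is unresolved.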